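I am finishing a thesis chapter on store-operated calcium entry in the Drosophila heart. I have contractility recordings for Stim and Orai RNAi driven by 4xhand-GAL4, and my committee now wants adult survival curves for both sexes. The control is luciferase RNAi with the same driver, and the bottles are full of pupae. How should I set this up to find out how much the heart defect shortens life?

The step that matters most is removing the wings from all flies, controls included, on the day they eclose. Your driver is also active in the wing hearts, which pump hemolymph through the wings. That is probably why these knockdowns have torn or blistered wings, which may catch on food and vial walls. Luciferase controls have healthy wings and cannot correct for this. Expect an intact comparison to overstate the loss by something like 2.5 times.

1. Collect daily and count each fly's age from its own eclosion, since knockdowns may emerge about a day late.
2. Separate the sexes and record wing condition by genotype. Keep the damaged flies, because choosing only perfect ones could select for weak knockdown.
3. That same day, use spring scissors to cut both wings near the hinge under brief CO₂. Avoid the thorax, legs and halteres, and give every genotype equal anesthesia and handling.
4. Set aside parallel groups that keep their wings.
5. After recovery, house no more than ten per vial at 25 °C. Every three days, supply fresh food, count deaths and note stuck flies.
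6. Run three or more independent cohorts of about 30 per genotype for each sex, adding more if they vary widely.
7. From each cohort's Kaplan–Meier curves, calculate the deficit as the wingless control median minus the wingless knockdown median. Subtract this from the winged deficit to estimate the wing contribution.
8. Repeat with tinC-GAL4, which does not harm the wings. Its deficit should be near your wingless value.
9. Compare contractility between drivers. If the one with the milder heart defect kills sooner, suspect a cause outside the heart.

The evidence is thin and comes from males, so measure the wing contribution in each sex instead of dividing by 2.5. Your chapter should also acknowledge that clipping leaves effects in other driver-expressing tissues possible.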